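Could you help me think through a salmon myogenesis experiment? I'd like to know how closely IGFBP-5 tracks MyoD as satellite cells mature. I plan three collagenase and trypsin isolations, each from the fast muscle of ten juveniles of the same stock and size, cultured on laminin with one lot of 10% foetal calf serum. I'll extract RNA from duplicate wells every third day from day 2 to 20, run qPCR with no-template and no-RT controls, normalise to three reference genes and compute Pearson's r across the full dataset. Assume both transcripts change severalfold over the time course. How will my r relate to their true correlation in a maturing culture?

Your r should be a good estimate of the true correlation over maturation, probably pulled slightly towards zero by well-to-well and qPCR noise.

The thing to weigh when combining isolations is whether their baselines differ. If one preparation ran high for both genes throughout, it could create a correlation even if the transcripts never moved together. Those offsets would have to rival the changes over time, though, and your design makes that unlikely. Pooling ten fish cuts the variation due to individuals roughly threefold, and the stock, size, substrate and serum lot are shared. Every isolation also contributes the same seven days, so preparation is not confounded with stage. Severalfold changes within each culture should dominate the remaining offsets, as well as any small shared error from normalising to three reference genes.

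Go ahead with the pooled calculation, averaging duplicate wells to give 21 pairs of log expression values. Expect some sampling scatter at that size, but you can read r as how closely IGFBP-5 tracks MyoD as the cells mature.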